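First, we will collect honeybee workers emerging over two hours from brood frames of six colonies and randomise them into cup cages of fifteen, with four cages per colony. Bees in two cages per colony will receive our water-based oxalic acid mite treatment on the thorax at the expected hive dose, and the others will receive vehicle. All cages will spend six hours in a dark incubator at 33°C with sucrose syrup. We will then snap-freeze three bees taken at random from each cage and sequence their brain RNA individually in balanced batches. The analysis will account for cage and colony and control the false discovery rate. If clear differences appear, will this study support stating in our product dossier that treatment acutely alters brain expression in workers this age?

The first thing a dossier reviewer will ask is whether something other than treatment could separate your groups. Brain expression changes quickly after emergence and varies between colonies, but your bees differ in age by two hours at most, are randomised, and share the same incubation. Every colony supplies both arms, so age and ancestry add scatter without favouring either. Balanced batches do the same for sequencing effects, while the vehicle group experiences the same handling, wetting and evaporative cooling.

Shared housing could also mislead, since one disturbed cage might shift all three sampled bees together. Your 72 brains come from 24 cages, giving twelve treated and twelve control units across six colonies. Because your analysis accounts for both levels, cage mates will not be counted as independent treatments, and false discovery control deals with the thousands of genes tested. Small or brief responses might escape detection at a single time point, but that would limit a negative finding without undermining clear differences.

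Then there is the route by which the brain is affected. Oxalic acid could irritate the body surface, provoke grooming, be swallowed or change syrup intake, and any of these might alter brain transcripts without the acid reaching a neuron. Each would still be a consequence of applying your product. They would matter if you claimed direct neural action or harm, whereas your statement says only that treatment alters expression. Selective survival is also an unlikely explanation, because it would require appreciable deaths within six hours at a dose intended for bees to tolerate.

I am confident that the design supports your proposed statement, so go ahead as planned. If clear differences appear, you can say that topical treatment at the expected hive dose acutely altered brain gene expression, relative to vehicle, in newly emerged caged workers six hours after application.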